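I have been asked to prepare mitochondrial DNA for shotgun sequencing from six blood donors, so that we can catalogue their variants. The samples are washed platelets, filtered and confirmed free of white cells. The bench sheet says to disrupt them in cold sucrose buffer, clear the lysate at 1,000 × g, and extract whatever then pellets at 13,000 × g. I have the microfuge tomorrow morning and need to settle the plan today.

My first question is what else could contribute DNA to that pellet. In a tissue such as moth thorax, plenty of nuclear DNA escapes a 1,000 × g spin, perhaps as small or broken nuclei. There I would tune an extra spin, starting near 6,000 × g, reject its pellet, and recover mitochondria from the liquid above it.

That problem requires nuclei in the starting material, though. Platelets have none, and the white cells that could have supplied them are gone. Washing will also have removed most free plasma DNA. An extra spin would have essentially no nuclear material to take out, and it would cost me mitochondria from samples that contain little DNA to begin with.

I will follow the sheet as written. I will disrupt the platelets on ice, spin at 1,000 × g for 10 minutes at 4 °C, and transfer the supernatant. Another 10 cold minutes at 13,000 × g will give me the pellet to extract. Then I will measure the DNA by fluorometry and make low-input libraries.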